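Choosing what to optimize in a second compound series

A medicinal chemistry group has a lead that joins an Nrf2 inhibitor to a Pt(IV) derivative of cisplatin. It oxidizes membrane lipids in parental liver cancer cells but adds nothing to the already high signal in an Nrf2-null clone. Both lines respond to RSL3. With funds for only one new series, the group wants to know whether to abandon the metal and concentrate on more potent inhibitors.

The deleted gene helps maintain the reducing conditions that activate this lead. Without Nrf2, SLC7A11 expression can fall, and restricted cystine import can slow Pt(IV) reduction. The clone may thus see little of either payload, and dropping platinum could discard an essential component. Neither the high baseline nor the RSL3 response shows that any drug was released.

Begin by separating the components. Expose each genotype to matched doses of the lead, cisplatin, the inhibitor, and the two free agents together, alongside vehicle. Use cisplatin itself, since a Pt(IV) analogue without the ligand still requires reduction. Collect early and late samples to catch delayed activation.

Next, record absolute glutathione with and without treatment in both lines, express depletion as 1 − treated/vehicle, and tabulate starting peroxidation with the fold changes. These values are only context. Protein cysteines can dominate Pt(IV) reduction in living cells, so low glutathione does not prove a defect and normal glutathione does not rule one out.

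The choice of series rests chiefly on the third step, measuring delivery in each genotype. Determine uptake as total cellular platinum. Determine release as DNA-bound platinum divided by that total, or by LC-MS of intact lead and free ligand. Lower release at similar uptake means activation is impaired, and the knockout cannot justify removing the metal. Comparable uptake and release, with assay headroom, support Nrf2 dependence.

Finally, overexpress Nrf2, which probes the target while preserving reductants. A response that weakens but survives suggests partial dependence. If the free inhibitor suppresses Nrf2 targets without causing peroxidation, it may be a sensitizer that still needs platinum.

Findings on the reductants involved vary among laboratories. Check each lead by depleting parental glutathione with buthionine sulfoximine and measuring uptake and release, which viability alone cannot reveal.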